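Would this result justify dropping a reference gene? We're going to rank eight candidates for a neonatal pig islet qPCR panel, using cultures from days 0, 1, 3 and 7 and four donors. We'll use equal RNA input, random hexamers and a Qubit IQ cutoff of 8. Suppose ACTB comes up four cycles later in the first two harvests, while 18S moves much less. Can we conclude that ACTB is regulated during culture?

A stability ranking assumes that all specimens are equally well preserved, and yours leaves that assumption to a proxy. If the proxy lets deteriorated material through, the ranking partly measures which targets best withstand deterioration.

Your supposed shift falls exactly where preservation is worst. RNA from days 0 and 1 of these cultures tends to have an electrophoretic integrity number (RIN) of 2 to 3, most likely because of acinar RNase. Since transcripts break down unequally, you might discard a steady ACTB and choose 18S merely because its amplicon survives.

So no, regulation wouldn't follow. An acceptable IQ can accompany heavily degraded, poorly amplifying RNA. Support for that is still narrow, but there is no conversion by which your cutoff guarantees any RIN. Regard the first two harvests as damaged until you have electrophoresis traces for them. Then plot each candidate's raw Ct against RIN, and repeat the ranking using only samples of similar integrity, ideally RIN 7 or above. A shift that persists among those would support regulation. If no early samples qualify, state that your panel is validated only from day 3 onward.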